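When unfamiliar, singly housed C57BL/6J male mice meet only in the tube test, about a week of tournaments leaves their ranks unstable, with winners often reversing. Ranks are steadier after a round robin of home-cage resident-intruder encounters. The evidence for this contrast is limited and results differ between labs, so check it in your own mice. Even random wins produce a ranking, so simply accepting the order after a few days risks labeling noise.

One possible explanation is that territorial encounters establish relationships that the tube then reveals. Elapsed time, or social contact of any kind, could also account for the change.

To check for a hierarchy, run daily tube tournaments for at least seven days. Each comprises two round robins, with the animals' order reversed in the second. Track ranks with Elo ratings, and score how well they hold between round robins and how consistently each pair has the same winner. To see whether your protocol beats chance, compare both scores across all your groups with simulated coin-flip contests. A workable criterion for accepting any one group is that its ranks stay unchanged for at least four round robins.

Resident-intruder encounters are a workable route to stable ranks, either before tube testing or after it fails:

1. Form groups of three or four males from different litters, matched within two weeks of age and about two grams. House them singly for about five days beforehand and throughout.
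2. Have each pair meet once in each animal's home cage, under dim red light, for 30 minutes to 1 hour. For four mice, this means twelve encounters over about six days.
3. Run the tube tournaments and apply the same check. Monitor body weight, because mice lose weight during the protocol.

Mice that are less defensive in these encounters tend to rank higher later. Attack probability does not track rank. Neither does weight in matched groups, though larger differences could matter.

Cagemates are a different case: some cohoused males form stable hierarchies unaided, and their rank is reported to track aggression. Whether longer tube-only testing settles strangers' ranks isn't established, nor is the pattern in females or other strains, so run the check there too.

If a group passes, use its ranks. If it fails, withhold ranks, try the resident-intruder round robin and retest before any manipulation. Keep some groups tube-only over the same period if you need to know whether the encounters made the difference.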